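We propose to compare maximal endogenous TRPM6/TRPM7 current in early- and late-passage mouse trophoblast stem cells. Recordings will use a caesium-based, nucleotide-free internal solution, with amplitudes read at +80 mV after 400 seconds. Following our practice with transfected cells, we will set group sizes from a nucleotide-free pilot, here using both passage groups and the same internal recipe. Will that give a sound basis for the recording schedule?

I paused at a habit carried over from transfected cells, since abundant protein can seem free of restraints that act on the native supply. Overexpressed TRPM6/TRPM7 is reported to be insensitive to MgATP. Yet native TRPM6 offers only twofold protection, an IC50 of 3.2 mM instead of 1.5 mM. Anyone piloting without nucleotide and then recording at 5 mM would keep about 30% of the current and could overstate their power.

That error needs MgATP to enter the recipe between pilot and experiment. Yours contains none at either stage, so the pilot measures the right cells in the final solution, as a power calculation requires. Take its amplitudes and variances without correction, calculate the group sizes, and schedule the recordings as proposed.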